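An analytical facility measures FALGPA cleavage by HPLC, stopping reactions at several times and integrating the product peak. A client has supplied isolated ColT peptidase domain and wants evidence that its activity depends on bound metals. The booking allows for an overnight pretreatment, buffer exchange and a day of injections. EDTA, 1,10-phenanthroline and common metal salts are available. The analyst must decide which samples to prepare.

Early in a reaction, peak area grows with a slope proportional to working enzyme. After chelation, let a be the fraction still working, b the fraction that can reload, and c the fraction permanently disabled. Then a + b + c = 1, and

slope with metals / slope without = (a + b)/a.

Only b supplies evidence of rescue. Phenanthroline seems the natural reagent for a zinc enzyme, but overnight it sends about half this domain's activity into c. The ratio stays near one with zinc, calcium or both, whichever detector is used. EDTA produces b, which needs both metals to work again.

The analyst should therefore incubate overnight with 10 mM EDTA at 4 °C, carry a mock, and desalt. Portions of each receive buffer, 10 µM ZnCl₂, 10 mM CaCl₂ or the pair for 30 minutes before assay in matching buffers. Slopes are scaled to the mock with both metals.

Because a remains substantial, expect product in stripped samples and only a few-fold steeper slope after rescue. Not every lab finds this pattern, so verify recovery with a few injections first.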